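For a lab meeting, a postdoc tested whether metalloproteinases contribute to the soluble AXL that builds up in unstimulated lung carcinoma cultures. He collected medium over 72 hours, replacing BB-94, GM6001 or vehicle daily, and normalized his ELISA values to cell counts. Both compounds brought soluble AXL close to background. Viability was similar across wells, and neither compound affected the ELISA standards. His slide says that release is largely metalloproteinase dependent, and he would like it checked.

The slide is sound. Long collections from resting cells cause trouble when shedding continues under BB-94 or GM6001 and someone takes that as grounds to exclude ADAM17. Release can depend on ADAM17 and still respond poorly to these drugs, so that outcome calls for stable knockdown. In his cultures, however, both compounds removed almost all of the signal. There is no negative result to distrust, and his controls argue against cell loss or assay interference.

He should finish the analysis in the ordinary way. For each independent experiment, he should calculate 1 − (AXL per cell with inhibitor ÷ AXL per cell with vehicle), then plot the individual values with their mean and confidence interval. The legend should give the doses, the replacement schedule and the collection time.

His wording is also appropriately limited, because both compounds inhibit many metalloproteinases. Identifying the responsible family member would be a separate project. He needs no knockdown to present the claim he has made.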